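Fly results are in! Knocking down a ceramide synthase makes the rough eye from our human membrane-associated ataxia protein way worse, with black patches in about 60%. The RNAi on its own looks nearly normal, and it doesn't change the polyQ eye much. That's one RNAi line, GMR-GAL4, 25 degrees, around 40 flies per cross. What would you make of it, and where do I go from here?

It looks like a promising enhancer, since the RNAi does little alone. The black patches probably reflect cell death, but one line could be hitting an off-target. PolyQ isn't membrane-targeted, so it can't establish specificity: sphingolipid-depleted cells may mishandle any abundant membrane protein, though that's uncertain in flies.

I'd first repeat with a nonoverlapping RNAi and a heterozygous mutant of schlank, the fly ceramide synthase (it's X-linked, so score females). Also cross the RNAi to comparably expressed GFP targeted to your protein's membrane (GFP-CAAX for plasma membrane). Similar worsening suggests a general defect. Include a background-matched control RNAi to equalize UAS dosage, and score three independent crosses blind, with sexes separate. Blot heads too, in case your protein simply accumulates.

If it holds, test whether schlank overexpression suppresses, then knock down lace, which acts upstream. Similar enhancement suggests a sphingolipid shortage, whereas rescue of the schlank enhancement suggests toxic precursor buildup. Finally, check climbing after adult-only neuronal expression, because rough eyes are largely developmental.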